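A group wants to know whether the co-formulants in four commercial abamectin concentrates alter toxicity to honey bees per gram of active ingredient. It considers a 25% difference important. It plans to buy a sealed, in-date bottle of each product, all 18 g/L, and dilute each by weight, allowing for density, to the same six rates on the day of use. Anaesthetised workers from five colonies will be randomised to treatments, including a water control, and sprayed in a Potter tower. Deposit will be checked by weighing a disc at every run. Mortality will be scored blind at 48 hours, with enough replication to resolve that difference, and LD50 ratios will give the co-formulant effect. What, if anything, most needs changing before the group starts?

An LD50 per gram of active ingredient has two parts, the bees' response and the amount of abamectin delivered. The group wants to resolve a ratio of 1.25, so each source of error needs comparing with that.

Dilution by weight, corrected for density, should be good to about one percent. Tower deposits may vary by several percent, and surfactants can change atomisation, but weighing a disc at every run tracks that. Colony differences and anaesthesia are spread across treatments by randomisation, and scoring is blind. Abamectin is sensitive to light, but dilutions made on the day leave little time for loss. Differences in wetting or penetration of the cuticle could be large, and these are the very effects being sought.

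That leaves the 18 grams per litre, which is taken from the label. For a concentrate this dilute, the customary tolerance is around 15% either way. Two acceptable bottles could thus hold about 15.3 and 20.7 grams per litre, a ratio of 1.35. Those are extremes, and manufacturers often do better, but even 16.5 against 19.5 gives 1.18, most of the difference considered important. Such a gap could create an apparent co-formulant effect or cancel a real one. A seal and an expiry date suggest that a bottle is within specification, which is too loose an assurance here.

Nothing else in the design would catch this. The disc weighs spray liquid, nearly all of it water, and says nothing about its abamectin content. Every dilution of a product comes from one bottle, so the error shifts its whole dose-response curve. More bees would only make the biased ratio more precise.

The change I would make is to have the abamectin content of each of the four bottles measured by liquid chromatography, in replicate against one certified standard, shortly before the bioassay, and to calculate doses from those values. An assay good to two or three percent brings this uncertainty well below the threshold. The bottles may prove close to their labels, but I am quite sure the ratios cannot safely be credited to co-formulants at this resolution without knowing.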